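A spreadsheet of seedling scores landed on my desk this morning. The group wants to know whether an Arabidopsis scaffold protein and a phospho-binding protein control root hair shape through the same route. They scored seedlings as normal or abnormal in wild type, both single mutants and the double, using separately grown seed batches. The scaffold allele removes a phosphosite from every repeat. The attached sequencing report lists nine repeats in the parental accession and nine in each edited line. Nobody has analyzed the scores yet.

What could stop me from treating this as a routine cross? With a repeat allele, it would be an array that had been cut down during construction. Fewer repeats can leave plants looking normal yet greatly worsen the combined loss of site and partner, making one route look like two. The sequencing settles that question, since nine repeats went in where nine had been. These scores already describe the interaction at natural length.

So I will get on with the analysis. I need the abnormal fraction for each genotype in each seed batch. Provided wild type is close to zero, single-mutant fractions a and b give me two benchmarks: about max(a, b) for epistasis and a + b − ab for independent action. I will plot the double against both, with intervals based on batches.

A match to the first alone supports a common route. A result at or above the second leans toward separate contributions, although weak alleles in one route can synergize. If abnormal seedlings are scarce, I may have to report that the benchmarks are indistinguishable.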